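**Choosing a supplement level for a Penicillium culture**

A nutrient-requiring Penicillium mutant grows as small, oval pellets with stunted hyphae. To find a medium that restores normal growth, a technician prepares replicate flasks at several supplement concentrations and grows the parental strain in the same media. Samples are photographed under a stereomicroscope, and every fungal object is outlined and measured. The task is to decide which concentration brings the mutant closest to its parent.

The customary index, morphology number, rewards both roundness and smoothness, so it can remain level when recovering pellets gain one and lose the other. Uneven regrowth of healthy hyphae can have this effect.

Instead, graph each descriptor against concentration. Order the media by closeness to the corresponding parental flasks in diameter, aspect ratio and pelleted fraction of fungal area. Where solidity declines, inspect the margins to distinguish new growth from injury or tracing errors before penalising that medium. This pattern is known from limited Aspergillus observations, so such inspection is essential in Penicillium.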